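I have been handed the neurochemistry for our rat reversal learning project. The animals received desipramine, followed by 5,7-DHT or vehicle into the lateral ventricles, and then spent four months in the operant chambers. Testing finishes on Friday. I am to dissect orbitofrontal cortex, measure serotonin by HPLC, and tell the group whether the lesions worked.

I will collect the brains on Friday and compare raw serotonin concentrations with those of the shams, as planned. Does the four-month wait matter? It would after infusion directly into orbitofrontal cortex, which largely spares raphe cell bodies and can let serotonin return to normal by about three months. That design needs a separate, earlier verification cohort. Our infusions went into the ventricles, however, a route that also damages cell bodies and leaves severe, lasting depletion. The terminal assay is therefore a suitable check, and I can interpret it in the usual way.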